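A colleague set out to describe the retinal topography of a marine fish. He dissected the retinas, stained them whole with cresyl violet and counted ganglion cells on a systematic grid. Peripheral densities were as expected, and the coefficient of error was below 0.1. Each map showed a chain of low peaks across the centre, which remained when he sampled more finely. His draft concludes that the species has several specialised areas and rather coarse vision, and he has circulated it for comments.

The draft needs evidence that the central retina stained properly. Thick vitreous can be hardest to remove along the horizontal meridian, and cells beneath it may be too pale to count. An unbroken streak could then yield just this chain, with a maximum only a third to a half of its true value.

None of his checks addresses that possibility. The periphery lies outside the affected zone, the coefficient of error measures sampling precision, and a finer grid misses the same unstained cells. Retinas dissected alike can also fail alike.

He should view central and peripheral fields at identical settings. Strongly stained cells with wide spaces between them support low density, but faint fields must be recorded as missing. If these fall along the chain, he should take spare retinas, clear the vitreous without damaging the cell layer, recheck the meridian, and verify even staining before counting again.

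The map alone cannot prove an artefact, and the peaks should stand if they return in clean preparations. Until the staining is confirmed, he should not report his acuity figure, even as an upper limit.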